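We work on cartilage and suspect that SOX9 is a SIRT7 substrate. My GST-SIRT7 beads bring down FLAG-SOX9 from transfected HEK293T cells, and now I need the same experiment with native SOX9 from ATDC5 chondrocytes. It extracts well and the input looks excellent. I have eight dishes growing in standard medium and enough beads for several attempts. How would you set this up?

Give four dishes 10 mM nicotinamide for the final 24 hours of culture, and give the other four vehicle. This matters more than any buffer adjustment. Your chondrocytes may keep SOX9 largely deacylated, and SIRT7 may grip that form weakly however good the input looks. The FLAG result is no guarantee, because overexpression could have swamped the cells' deacylases. Nicotinamide added only at lysis cannot recover what is gone.

Reserve one dish per group and lyse the others on ice. Rotate about 500 µg of each cleared lysate with 30 µg of GST-SIRT7, and separately with GST, overnight at 4°C. Leave out NAD⁺, wash five times, and judge each bound band against its matching input.

Lyse the reserved dishes with 10 mM nicotinamide plus 1 µM trichostatin A, immunoprecipitate SOX9, and blot for several modifications, including acetyl-lysine and propionyl-lysine. I am extrapolating from a single substrate, so let those blots and cell health guide the dose. If capture improves, test deacylation directly, because the mark that rises need not be the one SIRT7 removes.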